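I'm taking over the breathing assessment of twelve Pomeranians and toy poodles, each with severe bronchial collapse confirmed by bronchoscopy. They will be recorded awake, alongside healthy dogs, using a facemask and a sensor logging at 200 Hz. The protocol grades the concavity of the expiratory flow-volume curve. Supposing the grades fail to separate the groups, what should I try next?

The natural worry would be misdiagnosis, but bronchoscopy has settled that. What stands out to me is that the grading uses a picture with no clock in it. When progress is charted by quantity delivered, a lengthy spell of poor delivery occupies a sliver of the chart.

For my dogs, that sliver would be the last few millilitres of each breath. Matching grades could tempt me to abandon quiet breathing as uninformative, when the difference was in the files all along.

My next move will be to replot the same recordings. Severe collapse can give a brisk initial emptying and then a drawn-out tail while leaving the loop unscooped, so I need time along the bottom. I'll choose five to ten steady breaths, check the zero, and end each at the next sustained inspiration so that noise doesn't clip it. Then I'll find the share of expiration left after flow sinks below a quarter of its peak. On the remaining-volume trace, I'll express the area under the curve as a percentage of tidal volume times expiratory time. A median share above 0.14, or an area of 31% or less, earns a provisional flag, once I've seen it repeat and excluded a leak or resting pause.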